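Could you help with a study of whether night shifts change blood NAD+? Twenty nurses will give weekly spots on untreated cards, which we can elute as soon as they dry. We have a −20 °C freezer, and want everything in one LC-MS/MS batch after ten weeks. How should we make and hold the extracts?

Your samples will wait for different lengths of time, and any mixture that remains able to change can end up recording its age as well as its origin. Some purified proteins illustrate this without any enzyme: they form droplets that grow harder to dissolve, so the remedy has to go in early.

Your first extracts will be the oldest. As it happens, NAD+ moves in opposite directions at different stages. It decreases on cards, but can increase about 1.5- to 2.7-fold in water eluates despite freezing, probably because blood enzymes survive. Early samples would read high, suggesting a decline caused by night work, and couldn't rule out deficiency either.

So act before storage. Elute promptly in water with labelled internal standard, add two volumes of acetonitrile to reach 67%, and only then freeze. Guanidinium-coated cards are an alternative if you can still change your order. Pilot your longest hold against fresh extracts, setting limits of 85–115% to catch losses as well as gains.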